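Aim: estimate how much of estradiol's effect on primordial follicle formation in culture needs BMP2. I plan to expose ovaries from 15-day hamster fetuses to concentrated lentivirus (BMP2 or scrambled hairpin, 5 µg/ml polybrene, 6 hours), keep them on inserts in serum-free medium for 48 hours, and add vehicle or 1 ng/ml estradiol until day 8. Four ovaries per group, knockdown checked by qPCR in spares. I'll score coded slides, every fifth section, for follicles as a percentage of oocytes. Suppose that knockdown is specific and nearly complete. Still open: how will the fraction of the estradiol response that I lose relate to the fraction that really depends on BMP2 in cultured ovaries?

Let's start with what lentiviral knockdown was built for: monolayers, where virus reaches every cell. An intact ovary lacks that access, so we might transduce only its outer layers, leave the core making BMP2, and underestimate dependence. But we are granted nearly complete knockdown, and if that describes whole-ovary qPCR, a large untouched source cannot be hiding inside. The method also assumes that the protein disappears once its message does. Here, serum-free medium supplies no replacement, and 48 hours of lead time plus several days of follicle assembly should leave little carryover. A small remainder could still signal, since BMP2 is secreted, but it would have to be nearly saturating to conceal most of the dependence.

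Next, could virus or polybrene disturb the tissue and blunt its response to estradiol? The scrambled ovaries receive the same exposure, so a proportional blunting cancels from our fraction. Infection would have to nearly abolish the response or change which pathway carries it. The first would be obvious in the scrambled pair, and we have no particular reason to expect the second after a six-hour exposure and two days of recovery.

So we should expect the fraction lost to approximate the fraction that depends on BMP2, perhaps falling slightly short because of residual protein. We calculate it as one minus the ratio of the estradiol increment after knockdown to the increment with scrambled hairpin, each measured above its own vehicle group. That estimates how much of the response requires BMP2, whether as a relay or as a permissive signal.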